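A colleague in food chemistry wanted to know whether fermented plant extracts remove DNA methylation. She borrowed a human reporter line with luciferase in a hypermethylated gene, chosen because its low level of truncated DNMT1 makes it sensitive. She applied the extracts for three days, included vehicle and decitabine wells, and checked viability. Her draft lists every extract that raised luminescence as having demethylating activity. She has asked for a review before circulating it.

The usual approach treats light from a methylated reporter as proof of demethylation, and its flaw is that this line can light up with its methylation still in place. Inhibiting class I HDACs, EZH2 or EED can by itself raise the signal in such cells around tenfold or beyond. That matters for fermented material, which can contain the HDAC inhibitor butyrate. The decitabine control shows that demethylation produces light, but it does not show that nothing else does.

The essential revision is bisulfite sequencing of the reporter promoter after each active extract, with vehicle and decitabine samples beside it. Only extracts that lower methylation should keep their label. Until then, the draft should say "reporter activation."

She should also ask the supplying lab how much DNMT1 remains and which binding regions are gone. A protein that keeps up methylation may still fail to gather histone-modifying repressors, leaving a quiet gene easy to activate.

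To learn what each route looks like, she should obtain the parental cells and expose both lines to dose ranges of decitabine, tazemetostat and mocetinostat, one drug at a time, for 72 hours. Sensible initial doses are 1 µM tazemetostat and 300 nM mocetinostat. The response is treated luminescence over vehicle luminescence for the same line. She should anticipate strong induction with methylation loss from decitabine, and weaker induction without it from tazemetostat.

Extracts that leave methylation unchanged warrant qPCR of several methylated genes and promoter ChIP. A gain of H3K27ac would fit HDAC inhibition, and a loss of H3K27me3 would fit EZH2 inhibition, especially if larger in the hypomorph. For future batches, a UHRF1-hypomorphic counterscreen could filter out much of this activity.

The effect has been characterized for just one allele and cell background, so her own controls must set its size. Its proposed cause remains tentative and could be checked by reintroducing full-length DNMT1.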